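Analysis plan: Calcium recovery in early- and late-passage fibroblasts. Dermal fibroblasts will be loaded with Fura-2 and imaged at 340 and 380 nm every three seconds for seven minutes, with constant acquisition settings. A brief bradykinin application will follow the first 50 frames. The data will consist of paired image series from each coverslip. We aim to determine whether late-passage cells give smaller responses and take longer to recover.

Ratio drift will be removed before responses are measured. The two wavelengths may fade unequally, so constant baseline subtraction could leave a slope that distorts weak responses most and mimics a passage effect.

Ratios from aligned, background-subtracted images will be averaged across each cell-covered field. We will fit D(t) = a·exp(−bt), with b free in sign, exclusively to the 50 pre-stimulus frames. Late frames will be excluded because lingering calcium elevation would be mistaken for drift. Fields with spontaneous baseline activity will be set aside.

D will be extrapolated over all seven minutes, and each cell's ratio multiplied by D(0)/D(t). Its corrected pre-stimulus mean, excluding values beyond two standard deviations, will then be subtracted. The outcomes will be the peak A, at time tp, and the time constant τ from fitting A·exp[−(t − tp)/τ].

We will inspect residuals and verify that corrected baselines are level and that nonresponders remain level to the end. We will also vary b across its uncertainty to establish whether any difference between passages survives.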